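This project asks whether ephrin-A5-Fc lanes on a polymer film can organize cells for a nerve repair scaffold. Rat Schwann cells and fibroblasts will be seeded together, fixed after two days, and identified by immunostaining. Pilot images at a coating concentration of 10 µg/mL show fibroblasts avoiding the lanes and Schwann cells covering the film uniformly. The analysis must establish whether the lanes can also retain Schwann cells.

Schwann cells will not be classified as unresponsive until films coated at 50 µg/mL have been compared with films coated at 10 µg/mL. Fibroblast avoidance cannot validate the lower dose, since retention may need more ligand than repulsion does. Each concentration will have its own Fc control, matched in molarity and clustering antibody. Using cells per unit area, we will calculate D_on/(D_on + D_off) by cell type. Values above 0.5, with controls near 0.5, will indicate accumulation. The requirement on this polymer is unknown, so the fivefold step is a starting point.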